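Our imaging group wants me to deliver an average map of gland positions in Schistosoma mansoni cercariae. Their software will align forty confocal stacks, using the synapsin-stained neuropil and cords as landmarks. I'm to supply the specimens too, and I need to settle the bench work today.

Every gland coordinate will depend on those neural landmarks. Routine Proteinase K treatment impairs cercarial synapsin staining, so following habit could give me poor alignment that looks like anatomical variation.

I'll use a recipe that shows these nerves, with 2 hours in 4% formaldehyde, 20 minutes in PBS plus 1% SDS, and the fly synapsin monoclonal detected through peroxidase and fluorescein tyramide. I still need to confirm that our gland marker tolerates it. The alignment channel takes priority, so digestion and post-fixation both come out.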